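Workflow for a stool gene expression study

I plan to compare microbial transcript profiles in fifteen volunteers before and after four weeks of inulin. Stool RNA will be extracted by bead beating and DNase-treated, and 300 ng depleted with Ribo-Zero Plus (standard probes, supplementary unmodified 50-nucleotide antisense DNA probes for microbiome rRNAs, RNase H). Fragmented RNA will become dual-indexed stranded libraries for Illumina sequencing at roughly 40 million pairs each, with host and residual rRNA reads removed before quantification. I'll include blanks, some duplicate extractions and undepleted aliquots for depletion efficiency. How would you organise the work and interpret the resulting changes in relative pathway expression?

Off-target probe binding could deplete some mRNAs, but this sequence-dependent loss should largely cancel between visits, and pathways pool many genes. It is unlikely to create an inulin effect.

Stabilise stool immediately and process each volunteer's pair together, in random order, with one probe lot. Check blanks, duplicates and depletion efficiency, then quantify pathways and test within-person changes with false discovery rate control. Report effect sizes and contributing taxa. Interpret an increase, such as in fructan utilisation, as a larger share of community transcription after inulin, reflecting more of the organisms concerned, more expression per cell, or both.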